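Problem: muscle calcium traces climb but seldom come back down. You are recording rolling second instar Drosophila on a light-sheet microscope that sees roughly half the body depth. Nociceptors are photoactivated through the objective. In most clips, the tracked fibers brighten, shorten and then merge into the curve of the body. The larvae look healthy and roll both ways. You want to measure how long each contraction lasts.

Ending each contraction at the last frame in which the fiber is distinct would give false durations. Fibers blur together inside the bend and may remain active there.

**Likely cause.** Your trigger favors the start of contraction. A larva rolls toward its nociceptive input, which here comes from the lens side. Expect about eight clips in ten to show fibers entering the C-bend while relaxation happens beyond your imaging depth.

**Check.** Sort all clips by whether the facing fibers shorten or lengthen. Rolling both ways is no assurance that both phases are covered.

**Remedy.** Use the shortening clips for onset times only. To capture release, switch to activating the Goro command neurons downstream, which can provide either view. Otherwise, plan on about six rolls for each relaxing clip. Analyze the two kinds separately.

**Uncertainty.** The yield may differ in your preparation, and stronger excitation of the nearer nociceptors is only the probable explanation. Lighting from the far side should reverse the bias unless the imaging laser dominates activation. This is untested, so count phases before relying on it.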